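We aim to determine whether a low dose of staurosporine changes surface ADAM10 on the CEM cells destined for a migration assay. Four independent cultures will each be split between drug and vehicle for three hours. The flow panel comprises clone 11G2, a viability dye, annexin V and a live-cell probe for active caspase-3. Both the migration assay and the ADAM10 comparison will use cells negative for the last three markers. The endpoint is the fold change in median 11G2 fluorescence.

A fold change taken hastily from all dye-excluding events would mix in early apoptotic cells and could report ADAM10 loss that had not been demonstrated. When staurosporine drives CEM cells into apoptosis, nearly all of them stop staining with 11G2, although ADAM10-dependent shedding of CD43 increases. A claim about their surface protein would require a measurement independent of that epitope.

Our comparison, however, concerns only cells negative for both annexin V and active caspase-3. Such cells still stain in treated cultures, and ordinary 11G2 staining is suitable for them. The analysis will proceed as follows.

1. We will harvest equal cell numbers from each drug and vehicle pair and load the caspase probe according to its instructions.

2. We will stain the intact, unfixed cells with titrated 11G2, viability dye and annexin V, keeping them in calcium-containing binding buffer through acquisition.

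3. We will prepare single-color compensation controls and, for each condition, a background tube containing everything except 11G2.

4. We will acquire each pair promptly in one session, with identical instrument settings.

5. We will exclude debris, doublets and dye-positive events, then select cells negative for both apoptosis markers. The same gates will apply to both conditions, and we will record the proportion of cells retained.

6. Within that gate, we will calculate (treated median − treated background) / (vehicle median − vehicle background) for each culture.

7. We will average the four log ratios, calculate a 95% confidence interval with the culture as the unit of replication, and convert back to fold change.

If the interval excludes one, we will report that the treatment changes surface ADAM10 on non-apoptotic cells, giving the direction and size. If it includes one, we will report no detected change, along with the interval. In either case, we will use the 11G2 measurement as the final readout.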